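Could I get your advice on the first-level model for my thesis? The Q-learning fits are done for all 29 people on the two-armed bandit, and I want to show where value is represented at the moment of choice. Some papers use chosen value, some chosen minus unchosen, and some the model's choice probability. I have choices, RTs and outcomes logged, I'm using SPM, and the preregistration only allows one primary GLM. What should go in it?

Use chosen and unchosen Q as separate parametric modulators at option onset, with chosen Q as your primary contrast. Chosen minus unchosen is then available as a secondary contrast. I'd leave out choice probability, which largely duplicates that difference and is closer to confidence.

Add RT as a third modulator on those zero-duration events, an outcome event modulated by prediction error, a missed-trial regressor and six motion parameters. Use Q values from before each trial's update, mean-centred and on the same scale.

Turn off SPM's serial orthogonalisation (orth = 0), or modulator order will affect your results. Before estimating, check regressor correlations, especially chosen Q with prediction error if feedback follows quickly. Preregister an independent vmPFC mask for small-volume correction alongside your whole-brain test.

In the thesis, note that a vmPFC effect could also reflect confidence, which rises with chosen Q. RT only partly controls for it, and separating them would take trial-by-trial ratings.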